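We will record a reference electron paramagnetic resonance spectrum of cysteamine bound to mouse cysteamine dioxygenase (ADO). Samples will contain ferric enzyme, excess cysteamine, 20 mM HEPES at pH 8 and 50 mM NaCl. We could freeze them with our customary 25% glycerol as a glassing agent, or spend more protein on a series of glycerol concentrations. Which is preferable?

Review: An additive filling a quarter of the tube made me pause, since anything so plentiful can disturb what it is meant to preserve. Buffer added just to hold yeast cultures at neutral pH, for example, can delay their growth for unknown reasons.

For that to matter here, the complex being observed must respond to the additive. Ferrous mouse ADO does: 55% glycerol raises its kcat/KM for cysteamine about sevenfold, apparently by favouring attachment through both thiolate and amine. A spectrum of that form in glycerol could misrepresent binding in water.

This proposal, however, concerns the ferric enzyme, whose cysteamine complex shows no response to glycerol, and it draws no conclusion about turnover. Take the first option, freeze in your customary 25%, and report the spectrum as that of the ferric complex.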